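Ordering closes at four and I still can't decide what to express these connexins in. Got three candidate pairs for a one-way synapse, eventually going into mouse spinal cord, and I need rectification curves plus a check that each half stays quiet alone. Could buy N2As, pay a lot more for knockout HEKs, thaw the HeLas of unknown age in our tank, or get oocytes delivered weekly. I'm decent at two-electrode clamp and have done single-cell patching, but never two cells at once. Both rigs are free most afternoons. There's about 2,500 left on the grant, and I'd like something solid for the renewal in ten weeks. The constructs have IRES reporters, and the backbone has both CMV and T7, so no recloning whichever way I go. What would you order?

Order oocytes for rectification and N2As for selectivity. Oocytes suit your skills and deadline, but an engineered connexin can self-couple there yet stay quiet in mammalian cells. How often is unknown, so check yours. N2As have little background coupling, so I'd skip the expensive HEKs and unverified HeLas.

Before four, check that you can put two oocyte amplifiers on one rig, since each cell needs its own clamp. If you can't, do everything in N2As. Either way, arrange dual-patch coaching and two headstages.

1. Add a capped T7 transcription kit, poly(A) tailing reagents and Xenopus Cx38 antisense oligo today. Price six deliveries, keeping money for N2As and repeats.

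2. Inject roughly 10 ng of antisense per oocyte to suppress native coupling, then 1 to 5 ng of cRNA a day later. After another day, strip the vitelline membranes and pair overnight in agarose wells.

3. Test A/B, A/A, B/B and each half against antisense-only cells, with wild-type and antisense-only pairs in every batch. Record unpaired cells too, to catch hemichannel leak.

4. Hold both cells at -40 mV and step each in turn through ±100 mV of junctional voltage. Titrate RNA to keep coupling below about 5 µS, because access resistance distorts the curves.

Screen all three candidates by week four, keeping oocyte self-couplers in contention, then collect eight to ten pairs of the best across three frogs. Meanwhile, patch about ten N2A pairs each for its A/B, A/A, B/B and untransfected controls. Redesign if self-coupling appears there.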